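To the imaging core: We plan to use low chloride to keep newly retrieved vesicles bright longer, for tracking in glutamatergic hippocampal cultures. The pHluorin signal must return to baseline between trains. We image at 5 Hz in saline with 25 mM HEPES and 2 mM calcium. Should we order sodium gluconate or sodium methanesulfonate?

You are carrying a concentrated additive into new ionic conditions, where side effects that were negligible can become limiting. The RNA-cutting enzyme RNase P, for instance, tolerates plenty of DMSO in one assay but little with a more natural substrate and less salt, possibly because RNA folding is more fragile.

Your additive is HEPES. Once chloride is low, the proton pump probably stalls against the trapped buffer, so old vesicles could stay lit and be mistaken for new ones.

Order methanesulfonate. Gluconate leaves a plateau in 25 mM HEPES, even though that concentration is harmless in normal saline. Methanesulfonate gives similar slowing with full recovery, as does gluconate in 5 mM HEPES. The evidence is limited, so confirm the return to baseline before setting your interval between trains.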